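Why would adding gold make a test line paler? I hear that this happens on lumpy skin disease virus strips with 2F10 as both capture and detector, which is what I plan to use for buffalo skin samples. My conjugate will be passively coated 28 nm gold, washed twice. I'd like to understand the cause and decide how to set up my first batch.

Those strips do lose signal with more gold or denser coating, even after two washes. The likely cause is detector covering the epitopes needed for capture, but this is unproven, and leftover or shed antibody could also block them. Same-antibody findings conflict between labs, so test yours: combine loadings of 0.5–2 times the salt-stabilizing minimum with optical densities of 0.5–8, at one volume, alongside blanks. Do likewise with 2C6 capturing its separate epitope and 2F10 detecting. Provided its blanks stay clear, build your batch with that pair.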